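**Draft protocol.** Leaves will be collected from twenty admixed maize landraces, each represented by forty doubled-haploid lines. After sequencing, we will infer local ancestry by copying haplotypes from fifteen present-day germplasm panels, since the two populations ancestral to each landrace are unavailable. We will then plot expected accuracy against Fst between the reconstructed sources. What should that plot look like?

**Comments.** Switch errors in phasing would ordinarily head the list of concerns, but doubled haploids have no phase to resolve.

The less visible issue is that one axis describes the hidden objects, while the other depends on the yardsticks used to detect them. Yardsticks that give the same reading for both objects conceal even a large difference. Your germplasm panels may do this for some landraces, putting points of high Fst unexpectedly low, where they could be misread as very old mixtures.

In humans this plot can be essentially flat, probably for that reason, and the panel contrast Rst gives a clearer though still scattered trend. Whether maize behaves likewise needs checking, as follows.

1. Assign segments to their likeliest source, and omit fits with hardly any minor ancestry.
2. Estimate F, the Fst between each source, a or b, and every panel p.
3. Calculate Rst as the panel average of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).
4. Add a plot against Rst. If donors are limiting, divergent but poorly resolved fits should fall towards its low end.
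5. Simulate mixtures, removing their true sources from the donors, to measure how far expected accuracy exceeds the truth.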